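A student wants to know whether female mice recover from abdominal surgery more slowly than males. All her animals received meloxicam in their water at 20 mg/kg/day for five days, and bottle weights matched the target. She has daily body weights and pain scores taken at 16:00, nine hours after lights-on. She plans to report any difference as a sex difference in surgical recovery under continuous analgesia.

1. Can she claim continuous analgesia?

No. Mice drink mainly at night, and meloxicam's half-life is about 2.3 hours. Nine hours without drinking leaves 0.5^(9 ÷ 2.3), or roughly 7%, so afternoon levels probably fall below the estimated therapeutic range.

2. Would greater female weight loss prove slower recovery?

No. This regimen can itself cause gut injury and serious illness, particularly in females.

3. What should she do?

She should change drug or route with her veterinarian, measure plasma at dawn and dusk, and include treated, unoperated mice of both sexes.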